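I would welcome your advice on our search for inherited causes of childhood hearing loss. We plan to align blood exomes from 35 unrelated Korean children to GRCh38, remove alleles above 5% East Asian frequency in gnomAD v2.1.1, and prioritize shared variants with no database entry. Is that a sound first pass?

Change the annotation before prioritizing anything. In tumor-only exomes on GRCh38, older gnomAD annotation can miss very common alleles. That is a risk for your blood exomes too, where an ordinary polymorphism might resemble a shared disease allele.

Normalize your calls, add v4.0 or later exome and genome frequencies plus KOVA 2, and see which unlisted candidates exceed 5% in any ancestry-matched source. Set those aside with recoverable tags, since some apparent polymorphisms may be artifacts. Treat the remaining blanks as unknown, and check database coverage before calling them rare.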